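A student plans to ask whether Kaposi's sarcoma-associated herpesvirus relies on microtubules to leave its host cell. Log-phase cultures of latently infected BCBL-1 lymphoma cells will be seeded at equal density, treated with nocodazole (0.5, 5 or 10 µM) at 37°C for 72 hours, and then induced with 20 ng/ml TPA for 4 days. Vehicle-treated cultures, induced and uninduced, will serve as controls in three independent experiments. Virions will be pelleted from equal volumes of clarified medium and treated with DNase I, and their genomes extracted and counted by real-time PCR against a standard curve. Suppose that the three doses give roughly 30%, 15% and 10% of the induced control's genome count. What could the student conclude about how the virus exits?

The student could conclude only that nocodazole pretreatment lowers the yield of DNase-resistant viral genomes. The result does not show that the virus exits along microtubules.

BCBL-1 cells divide roughly every day or two and need microtubules to build a spindle. Over 72 hours at these doses, most will arrest in mitosis, and many will die or become abnormal before TPA is added. Meanwhile, the vehicle cultures will grow several-fold. Equal volumes of medium therefore represent very different numbers of healthy producer cells. Two or three missed doublings alone would give roughly 25% or 12% of the control yield, which is about the size of the entire effect. Damaged survivors may also reactivate and replicate viral DNA poorly. DNase treatment removes free DNA but corrects none of this.

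A better design would induce equal numbers of healthy cells and add nocodazole for a few hours late in the lytic cycle, collecting virus in fresh medium. Reduced release, with preserved viability and undiminished cell-associated encapsidated genomes, would support a role for microtubules in exit.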